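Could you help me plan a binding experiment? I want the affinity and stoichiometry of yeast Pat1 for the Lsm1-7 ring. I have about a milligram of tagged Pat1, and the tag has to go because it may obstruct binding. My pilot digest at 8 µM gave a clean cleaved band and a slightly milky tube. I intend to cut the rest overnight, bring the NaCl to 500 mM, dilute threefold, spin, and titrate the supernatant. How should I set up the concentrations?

Pat1 forms condensates at submicromolar concentrations, and, as with Edc3, these withstand salt and glycerol yet yield to arginine. Your milkiness probably means they have formed. A threefold dilution still leaves nearly 3 µM, so the spin could remove much of your Pat1, and a fit using the nominal concentration would give a misleading stoichiometry and affinity. Drop the overnight wait too, as dissolution takes more arginine after a day than after an hour.

First, find a condition while most of your material stays tagged. Digest small portions at 8 µM in 25 mM HEPES pH 7.5, 150 mM NaCl and 0.5 mM TCEP. Within an hour of clouding, bring them to 0, 50, 100, 250, 500 or 750 mM pH-adjusted arginine, all at the same protein concentration. Put your salt condition and a glycerol condition beside them.

Second, look for droplets, spin, and run matched volumes of supernatant and unspun sample on a gel. Divide the cleaved Pat1 signal in the first by that in the second. Take the least arginine that brings this ratio close to one. Do not skip this, because these amounts are suggestions and the underlying microscopy says little about preparative recovery.

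Third, verify that your protease cuts in that buffer and digest the main batch in it. With only a milligram, I would prevent condensation instead of trying to rescue a pellet. Keep arginine in every column buffer and in the final spin, or droplets may return. Save all fractions.

Fourth, measure the actual soluble concentration, design your titration around it, and run it the same day. If you use mass photometry, dilute at the last moment and give the blank and calibrants the same leftover arginine.

Finally, check Pat1's mass and aggregate content, and compare any rescued material with a sample that never condensed. Repeat the binding at two residual arginine levels, since it may loosen the very complex you are measuring.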